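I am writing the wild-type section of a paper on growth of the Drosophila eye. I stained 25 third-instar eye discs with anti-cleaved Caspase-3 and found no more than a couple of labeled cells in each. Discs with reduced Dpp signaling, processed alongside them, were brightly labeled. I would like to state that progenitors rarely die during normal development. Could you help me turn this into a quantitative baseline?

Stain for cleaved Dcp-1, a fly effector caspase, before making that statement. Anti-cleaved Caspase-3 can detect induced death well while leaving normal discs nearly empty. Your Dpp control therefore shows that the staining worked, but leaves its sensitivity to baseline death unknown.

1. Stain sibling discs in parallel with Caspase-3 or anti-cleaved Dcp-1 (Cell Signaling, Asp216, starting at 1:200). Keep them separate, because both are rabbit antibodies.
2. Add phalloidin, take confocal stacks and look just anterior to the morphogenetic furrow, where Dcp-1 may reveal a band of dying progenitors.
3. On maximum projections, divide positive pixels in the anterior eye field by all pixels in that field, holding the threshold and microscope settings constant.
4. If there is signal, check that it nearly vanishes when *reaper*, *hid* and *grim* are knocked down together.

Evidence for the band is limited, and labs' results differ for unknown reasons, so see what your own controls show. If both stains are nearly blank, report that little apoptosis was detected with either marker under your conditions, without claiming that death is absent.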